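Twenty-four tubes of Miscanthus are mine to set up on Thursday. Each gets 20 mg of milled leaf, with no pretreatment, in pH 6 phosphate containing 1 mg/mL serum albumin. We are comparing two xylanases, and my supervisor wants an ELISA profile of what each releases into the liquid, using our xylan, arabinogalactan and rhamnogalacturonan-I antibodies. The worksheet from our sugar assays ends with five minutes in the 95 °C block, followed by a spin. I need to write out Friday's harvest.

The heat block is the step I have to change. It could cost me much of the soluble arabinogalactan and rhamnogalacturonan-I signal from this raw grass, and heating all the tubes alike would keep me from noticing. These glycans probably come down with attached proteins. Our albumin might contribute, though neither point is settled.

On Friday I will put the tubes on ice for 5 minutes, then spin them at 4 °C and 4,000 × g for 15 minutes. The cold supernatants go through low-binding 0.2 µm filters and get snap-frozen in single-use aliquots for the −80 °C freezer. I will thaw on ice and coat at one dilution to compare release.

Thursday's layout needs enzyme-only blanks and two replicated no-enzyme sets, one of which I will heat. Heat is allowed only for antibody groups where those sets agree within replicate variation.

My xylanases will still be active as the plates dry. I will add each to a clarified control containing a little soluble xylan just before coating. If the signal drops below the enzyme-free mixture, I will read xylan from heated aliquots and keep unheated ones for the pectic antibodies.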